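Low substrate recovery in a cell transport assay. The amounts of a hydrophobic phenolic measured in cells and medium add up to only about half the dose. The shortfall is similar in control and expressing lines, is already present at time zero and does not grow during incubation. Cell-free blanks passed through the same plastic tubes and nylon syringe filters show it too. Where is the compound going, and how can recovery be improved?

The compound is most likely adsorbing to the nylon filters, with the plastic tubes next in line. Nylon binds phenolics strongly, and an immediate, constant loss without cells points to handling. The other candidate is precipitation when the stock meets aqueous medium, after which the filter removes the particles.

You can separate these in an afternoon. Prepare the dose in medium in glass, then compare an untouched aliquot with one centrifuged in glass, one passed through the plastic tubes and one filtered through nylon. Read them against the same dose prepared in methanol, matching the final solvent composition. Loss on centrifugation indicates precipitation, while compound recovered by rinsing the used tube or filter with methanol shows where it was retained.

For filter loss, centrifuge instead. If you must filter, test regenerated cellulose or hydrophilic PTFE and discard the first portion. For tube loss, use glass, minimize transfers and collect cell-free medium directly into at least an equal volume of methanol. For precipitation, lower the dose and add the stock with rapid mixing, keeping DMSO constant at around 0.1 to 0.5%.

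Aim for at least 85 to 90% recovery at both your lowest and highest concentrations, and measure the actual starting concentration. Repeat the key comparisons rather than doubling the old values, because adsorption can differ greatly between aqueous medium and solvent extracts.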